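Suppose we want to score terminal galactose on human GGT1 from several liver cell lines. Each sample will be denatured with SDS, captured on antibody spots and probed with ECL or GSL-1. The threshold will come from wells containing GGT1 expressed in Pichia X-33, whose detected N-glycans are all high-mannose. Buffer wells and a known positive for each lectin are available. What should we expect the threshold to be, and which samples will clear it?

Write a spot's mean signal as B + L, where B is the buffer background and L comes from lectin bound to captured material. The control gives B + L(control), with standard deviation s, so the threshold is:

T = B + L(control) + 3s.

A sample therefore clears T only when L(sample) > L(control) + 3s.

The usual reasoning sets L(control) to zero because no galactose was detected. However, ECL and GSL-1, like EEL, can bind this yeast protein, for reasons that remain unsettled. Any true positive between 3s and L(control) + 3s is then lost. The control can even outshine galactosylated GGT1 with ECL and, as input rises, with GSL-1.

Results differ between labs, so L(control) must be measured. For each lectin, run control, positive and buffer in triplicate at two or three inputs across the working range, confirming equal capture with an antibody probe.

If the control matches buffer while the positive binds, use T. If it binds, try galactosidase-treated sample protein first, verify the digestion, and require it to pass the same test before recalculating T.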